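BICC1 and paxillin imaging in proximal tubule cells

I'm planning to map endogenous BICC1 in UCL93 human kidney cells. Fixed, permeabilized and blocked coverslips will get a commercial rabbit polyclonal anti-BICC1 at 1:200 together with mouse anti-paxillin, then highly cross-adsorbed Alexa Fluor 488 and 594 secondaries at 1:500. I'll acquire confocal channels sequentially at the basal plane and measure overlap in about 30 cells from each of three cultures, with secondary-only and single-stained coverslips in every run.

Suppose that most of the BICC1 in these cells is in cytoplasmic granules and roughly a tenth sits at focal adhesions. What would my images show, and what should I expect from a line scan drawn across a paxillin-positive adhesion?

Adhesions occupy little of the cell, so a tenth of the BICC1 concentrated there should be visible in a basal section. Off-target antibody binding would have to rival that local signal to obscure it. Nothing here suggests that, although secondary-only coverslips cannot exclude it, and claiming the localization as a finding would need BICC1-depleted cells.

Given the distribution you propose, expect bright cytoplasmic puncta lacking paxillin, plus fainter BICC1 streaks on paxillin-positive adhesions, with modest overall overlap. A line scan should show a strong paxillin peak with a coincident, smaller BICC1 rise above the cytoplasmic baseline, and sharp BICC1-only spikes wherever it crosses a granule.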